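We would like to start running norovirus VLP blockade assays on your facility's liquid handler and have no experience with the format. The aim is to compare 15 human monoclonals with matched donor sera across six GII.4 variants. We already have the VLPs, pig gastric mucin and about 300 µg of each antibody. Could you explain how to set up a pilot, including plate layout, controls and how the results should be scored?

Start with two variants, three monoclonals and their matched sera, running identical plates by hand and on the robot on two days. The assay is essentially an ELISA measuring how well antibody stops VLPs binding to mucin.

First titrate all six VLPs from about 4 µg/mL and choose a concentration in the linear range giving an OD near 1, often 0.25 to 1 µg/mL. Confirm that your detection antibody, usually rabbit anti-VLP serum, recognizes every variant. Weak mucin binders may need human saliva as the ligand instead.

Coat high-binding plates with 100 µL of mucin at 10 µg/mL in PBS for four hours at room temperature, then block overnight at 4°C with 5% milk in PBS with 0.05% Tween 20. Preincubate VLPs and antibody in a separate plate for an hour at 37°C, then transfer 100 µL to the mucin for another hour. Follow with rabbit antiserum, anti-rabbit HRP and TMB, washing between steps, then stop and read at 450 nm.

Use one variant per plate, with ten threefold dilutions across columns 1 to 10. The rows hold three samples and a reference blocker in duplicate. Put VLP-only wells in column 11, and split column 12 between no-VLP blanks and VLP with irrelevant human IgG. Start monoclonals at 20 µg/mL and sera at 1:25, both final. Each duplicate curve takes under 10 µg, so two runs on six variants leave over half your antibody.

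After subtracting blanks, calculate blockade as 100 × (1 − sample OD / VLP-only OD). Fit four-parameter curves and report IC50 or ID50, marking curves that never reach 50% as beyond range. Aim for control CVs below 15% and reference and manual results within twofold before scaling up. Compare each antibody with its serum by fold change across variants.

Reserve one mucin lot for the whole study, since binding varies between lots, and rehearse with dye to check mixing and dead volumes.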